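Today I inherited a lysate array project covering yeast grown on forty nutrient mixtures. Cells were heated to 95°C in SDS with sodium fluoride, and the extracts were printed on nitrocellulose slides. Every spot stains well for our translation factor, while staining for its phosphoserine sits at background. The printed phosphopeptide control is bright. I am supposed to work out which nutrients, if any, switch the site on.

A phospho signal can vanish during hot SDS extraction while the protein stays detectable, fluoride notwithstanding. All my lysates share that treatment, and the peptide escaped it, so concentrating them might achieve nothing.

I will first halve a culture likely to carry the modification, extracting one half as before and bead-beating the other cold with inhibitors, never heating it. Then I will compare phospho-to-total signals at equal loading, checking specificity on a western with a site mutant. Support for this effect is slim, so I will reprint only if beads do better.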